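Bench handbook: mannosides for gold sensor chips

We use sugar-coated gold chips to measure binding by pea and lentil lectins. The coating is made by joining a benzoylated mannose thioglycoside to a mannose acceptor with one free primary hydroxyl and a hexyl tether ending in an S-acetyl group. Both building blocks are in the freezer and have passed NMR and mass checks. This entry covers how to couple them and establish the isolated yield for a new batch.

Activate the donor by itself, and add the acceptor only after the promoter is spent. The S-acetyl group is a thioester, and reagents that attack the donor's sulfur probably attack it too, despite the long tether. Adding NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf to the mixed sugars can give almost no product, whereas preactivation can give around 70%.

Count all equivalents against the donor.

1. Stir the donor alone at 0.1 M in dry dichloromethane over activated 4 Å sieves for 30 minutes to remove water. Cool to −78 °C to help the activated donor survive.
2. Deliver AgOTf (3 equivalents) in 1:1 ether/dichloromethane directly into the liquid. Allow five minutes for mixing.
3. Add p-TolSCl (1.0 equivalent) by microsyringe. Measure carefully, because any surplus will be there to meet the thioester. The color should fade in seconds.
4. **Confirm by TLC that the donor is consumed**, usually within ten minutes. Lingering donor or color suggests incomplete activation, so check the reagents before continuing.
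5. Only now add the acceptor (0.9 equivalent) in dichloromethane, running it slowly down the cold wall to chill it.
6. Warm to −20 °C over an hour. Once the acceptor is gone, quench the acid with diisopropylethylamine and remove solids through Celite.
7. Purify and weigh the product. Confirm its mass and the S-acetyl signals near 2.3 ppm (proton) and 195 ppm (carbon), since side reactions also consume acceptor.

Budget on 50% until a small pilot supplies your own yield. The evidence covers few substrates and attack on sulfur is inferred, so regard this tether as at risk rather than certain to fail. If the activated donor decomposes before the acceptor arrives, use an imidate donor or install the sulfur after coupling.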